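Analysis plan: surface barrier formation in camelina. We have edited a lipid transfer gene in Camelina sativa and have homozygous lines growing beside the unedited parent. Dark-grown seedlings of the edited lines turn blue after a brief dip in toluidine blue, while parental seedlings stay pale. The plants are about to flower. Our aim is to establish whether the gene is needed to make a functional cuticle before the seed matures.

The primary outcome will be dye uptake by dissected embryos that are fully expanded but still immature. Seedlings can leak even when their embryos stained normally, possibly because rapid growth after germination strains a weak cuticle.

1. Tag flowers on the day they open, in all lines. Include a line with known embryonic leakage if one is available.
2. Stain a developmental series of the parent. Choose an age when embryos fill the seed, have not dried, and largely exclude dye. This choice matters most. In Arabidopsis, the cuticle looks continuous by heart stage, yet permeability only begins falling around mid torpedo. Early sampling can hide a defect or make a slow line look defective.
3. Harvest all lines in parallel at that age, and confirm that their embryos have reached the same stage.
4. Free the embryos with fine forceps under a dissecting microscope. Discard injured ones and put the rest in small baskets to avoid further touching.
5. Immerse for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then rinse five times in excess tap water.
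6. Photograph stained embryos and undyed controls from each line. Record the fraction stained and the extent of staining, with malformed embryos scored separately. Examine many, since a real defect may show in only about half.
7. For supporting evidence, give stratified seeds six hours of light and four days of darkness, flood with the same stain for one minute, and rinse gently.

Leakage at both stages will support an embryonic defect, while leakage confined to seedlings will suggest later failure. If parental embryos stain strongly, we will check staging and injury before interpreting anything.

These conditions come from Arabidopsis and rest on mainly visual evidence from few genotypes, so the parental series must confirm that they suit camelina. Conclusions will concern permeability to this one hydrophilic dye.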